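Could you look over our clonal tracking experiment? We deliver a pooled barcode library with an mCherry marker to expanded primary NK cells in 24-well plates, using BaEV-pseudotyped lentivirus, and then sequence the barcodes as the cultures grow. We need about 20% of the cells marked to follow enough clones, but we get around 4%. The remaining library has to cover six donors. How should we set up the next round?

Most people would pour in more library or coat the plates with RetroNectin. Marking rises much less than the dose does, however, and enhancers generally help less than making the medium more viscous. Because NK cells express plenty of BaEV receptors, moving from the usual 0.8 centipoise to 3 could give you about fivefold more marked cells.

Make 3% methylcellulose, roughly 56 kDa, in basal medium, and use a viscometer at 37°C to find which dilution reads 3 centipoise. The stock needed per well is the total volume multiplied by that concentration and divided by 3%. Count the cell suspension and library in the total. Include 100 U/mL IL-2, leave out enhancers, and wash with warm medium after 24 hours.

Experience is confined to small cultures, so pilot this in your own 24-well plates. Split each pilot donor among plain medium and 2, 3 and 5 centipoise, since overshooting reduces the gain. Read mCherry and viability around day nine, when pseudotransduction has subsided. Then adjust the library dose to reach 20%, as going much higher puts several barcodes in more of your cells.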